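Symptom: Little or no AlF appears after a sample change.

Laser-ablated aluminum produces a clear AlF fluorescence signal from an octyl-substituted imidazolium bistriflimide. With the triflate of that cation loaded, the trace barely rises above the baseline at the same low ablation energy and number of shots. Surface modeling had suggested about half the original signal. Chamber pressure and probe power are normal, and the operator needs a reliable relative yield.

The first instinct is to realign the optics. Before doing so, reload the bistriflimide. If its signal returns, the likely fault is the prediction. Modeled exposure leaves out anion chemistry, which can change AlF yield more than tenfold even among anions with CF₃ groups. Competing reactions or AlF loss are probably responsible. Aluminum capture by strongly coordinating triflate is plausible but unproven.

1. Reset the expectation using a measured ratio r for the anion. This matters most. Against bistriflimide with the same cation, assume 0.07–0.10 for triflate. Assume 0.9–1.3 for tetrafluoroborate, which exposure tends to underrate. Pilot any untested anion, leaving room for a shortfall beyond tenfold.

2. Average much longer. Scale the reference time by 1/r if the signal's own shot noise dominates, or by 1/r² if background dominates. For r = 0.07, allow about 14 or 200 times as long.

3. Raise the fluence. At 532 nm, try about 42 J/cm². Strong producers should give around three times their signal at 11 J/cm², and triflate may be measurable only at the higher setting.

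4. Switch back and forth between sample and reference without changing fluence. Integrate across ablation–probe delay, excluding the late AlF scattered from the walls.

5. If the yield is still unexpectedly low, repeat with another supplier's liquid, verified by proton and fluorine NMR.

6. Before blaming the octyl chains for covering the fluorine, check sampling depth. At two fluences, where signal permits, compare yield ratios with bulk fluorine number density ratios and with surface ratios. For the latter, use fluorine's fraction of solvent-accessible area among atoms first struck by a 0.18 nm radius probe traveling along the beam direction. Bistriflimide and tetrafluoroborate usually fall nearer the bulk value, probably because projectiles pass through the chains. A shift toward the surface value at low fluence suggests shallower sampling, whereas falling far below both implicates chemistry.

These settings and ratios rest on few liquids and one instrument, and the reactive plume species is unknown. Recheck them on yours. They should not be used for other projectiles or fluorinated cations.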